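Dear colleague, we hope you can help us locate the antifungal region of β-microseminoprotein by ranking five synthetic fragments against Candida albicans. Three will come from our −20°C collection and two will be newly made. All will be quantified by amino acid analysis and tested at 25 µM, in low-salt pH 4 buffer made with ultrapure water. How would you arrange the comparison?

Reply: Unequal dosing is the obvious threat to a ranking, and your amino acid analysis removes it. However, your samples differ in history as well as in the property under study. Older material has had more opportunity to acquire an inhibitor, and dilution into pure buffer may leave that inhibitor in place. Your three archived fragments could thus rank too low, leading you to assign the activity to the wrong region.

These particular peptides can stop killing after storage, even when assayed in acid without added calcium. The probable reason is trace calcium bound to them, and EDTA revives them.

I would therefore test every fragment both alone and premixed with 25 µM EDTA, using about 10,000 cells per tube for four hours at 37°C, in replicate. Plain peptide is compared with buffer, and the mixture with EDTA alone, which reveals any toxicity of the chelator. Base the map on the EDTA series. Recovery may be incomplete, so before calling an archived fragment inactive, try a twofold excess of EDTA with its own control, alongside fresh peptide of the same sequence.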